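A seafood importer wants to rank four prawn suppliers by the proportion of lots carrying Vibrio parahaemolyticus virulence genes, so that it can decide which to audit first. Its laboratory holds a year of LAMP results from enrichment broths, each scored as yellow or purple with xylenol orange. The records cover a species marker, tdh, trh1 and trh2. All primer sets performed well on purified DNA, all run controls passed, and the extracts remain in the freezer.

A fair ranking requires that each gene be detected reliably in prawn extract. Xylenol orange turns yellow only after the pH falls from about 8.5 to below 6.7, and one primer set may amplify too weakly in extract to achieve this while the others work normally. A supplier whose lots mainly carry that gene will then look undeservedly clean. Performance on purified DNA cannot exclude this bias.

Before calculating proportions, proceed as follows.

1. Inoculate replicate portions of target-free prawn with 1, 10, 100, 1,000 and 10,000 CFU of control strains covering every gene, then enrich and extract normally.
2. Score colour, run those reactions on a gel away from the setup area, and test the extracts by qPCR. A ladder from a purple tube demonstrates a readout failure.
3. For any gene with a worse limit by colour, retest its negatives by qPCR in all species-positive archived extracts. Keep the existing calls for genes that match qPCR.

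Finally, divide each supplier's corrected count of positive lots by its lots tested, and give confidence intervals alongside the ranking.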